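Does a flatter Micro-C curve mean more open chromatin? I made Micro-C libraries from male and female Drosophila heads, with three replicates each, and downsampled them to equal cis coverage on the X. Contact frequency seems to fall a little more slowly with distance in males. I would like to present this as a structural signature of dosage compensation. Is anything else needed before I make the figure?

**Best answer:** You need a control for homolog pairing, whichever nuclease made the library. The female X has a partner alongside it, and the male X does not. Simulations predict that losing the partner flattens the curve even with identical chromatin states, probably because a lone fibre bends more easily and reaches distant sites more often. Downsampling leaves that effect intact.

Balance each chromosome separately, excluding the first two diagonals. At 25 kb resolution, fit log median contact against log separation, starting with 50–375 kb. Do this separately for active and inactive chromatin.

Then simulate two X polymers twice, once tethered together and once starting apart without tethers. Keep state labels and all other parameters fixed, let the chains refold, and fit their slopes in the same way. The difference estimates what pairing alone contributes.

Simulated unpairing shifts all states similarly, so flattening that includes your inactive chromatin is consistent with lost pairing. Extra flattening in active regions suggests a role for activity. Word the conclusion cautiously, since the prediction rests on one model and flexibility was inferred.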